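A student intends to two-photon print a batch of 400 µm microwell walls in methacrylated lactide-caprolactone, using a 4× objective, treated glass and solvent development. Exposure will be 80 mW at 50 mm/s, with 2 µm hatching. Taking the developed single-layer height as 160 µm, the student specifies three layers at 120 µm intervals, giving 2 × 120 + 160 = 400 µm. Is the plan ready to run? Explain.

Model answer. The calculation treats geometric overlap as proof of a lasting bond. Wherever material hardens unevenly, two pieces can meet through their softest regions and separate under later stress.

These layers meet only at their margins, which probably crosslink too weakly to withstand the solvent. The walls are likely to finish below 400 µm, deform or disappear, costing the batch.

The plan is therefore not ready. For this resin and objective, a single layer suggests a spacing about five times too wide, raising the power does not compensate, and the limit is no wider at 50 mm/s than at 200 mm/s. The student should develop full-height blocks spaced at 10, 20 and so on up to 100 µm, and plot measured over design height. The batch should use the widest spacing giving intact blocks with a ratio near one, likely about 30 µm, with faster scanning to offset the added layers.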